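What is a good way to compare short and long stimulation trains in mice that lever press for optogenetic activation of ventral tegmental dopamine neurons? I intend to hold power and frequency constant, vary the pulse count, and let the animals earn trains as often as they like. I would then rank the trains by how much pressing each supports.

Get pressing stable your way, then add a 1 s lockout from the end of every train. Without one, 4, 8 and 16 pulses at 25 Hz draw similar pressing. With one, the shorter trains lose ground and the longest holds up. Use press rates outside stimulation, because the schedule puts a cap on rewards collected. Pilot random ratios averaging 5–10 presses alongside it.

Is this sure to work? You can rely on the warning that equal rates under immediate re-arming don't demonstrate equal reinforcement. The lockout works in experienced male mice given those trains as uncued 10 ms, 20 mW pulses, but results aren't uniform across labs. Check yours by running the same mice on your shortest and longest trains at 0 and 1 s, in counterbalanced order, and looking for a gap that opens or grows with the wait. The ratios are only worth a try for duration, since what they are known to separate is frequency in rats.

Set the timer to 1 s and refine it from that comparison.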